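A hasty reader, finding a gene absent from two maps of a regulator's DNA binding, concludes that the regulator never binds there. But maps made by crosslinking and antibody capture tend to miss the same sites near transcription starts, possibly because other proteins get in the way.

Exercise physiologists can be similarly reassured when shallow and deeper optical readings of muscle oxygen coincide. Both include overlying fat, which probably damps the change that each records, even in lean athletes. In both fields, consistency is mistaken for accuracy because the error travels with the method.

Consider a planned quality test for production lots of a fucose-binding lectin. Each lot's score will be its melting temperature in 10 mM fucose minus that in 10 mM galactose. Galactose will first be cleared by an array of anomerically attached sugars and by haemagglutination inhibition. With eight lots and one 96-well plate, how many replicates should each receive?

Every score depends on a baseline approved by two related tests. Any bias that slips past both enters every well, where replication only makes it more precise. The array and inhibition assay resemble the two DNA maps in overlooking the same class of site. Galactose bound at such a site would then, like the fat, be expected to shrink the measured change, so that sound lots could look inactive.

Tethered sugar cannot enter a pocket that buries the anomeric hydroxyl, and competition cannot reveal one separate from the reporter's sites. Galactose can pass both tests while binding as tightly as fucose, and a Kd near 1 mM means roughly 90% occupancy here. Schedule calorimetry first, titrating 50 µM lectin with 20–50 mM fucose and several candidate controls. Select one with negligible occupancy at 10 mM, confirming flat traces at another temperature. Then set the replicate number from the shift and scatter measured against that control.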